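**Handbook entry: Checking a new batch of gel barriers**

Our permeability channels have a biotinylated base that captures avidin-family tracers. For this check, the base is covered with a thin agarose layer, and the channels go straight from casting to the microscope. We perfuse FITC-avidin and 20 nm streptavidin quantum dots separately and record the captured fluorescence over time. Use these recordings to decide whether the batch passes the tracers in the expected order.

1. Identify the available paths, since size ranking requires a shared one. Living endothelium appears to let dots through cell bodies, so they can outrun small proteins. These channels contain only gel, and both tracers use its pores.
2. Expect avidin to cross faster, because larger particles diffuse more slowly and are hindered more.
3. Calculate P = (dI/dt)(V/A)/I₀ from the capture slope, channel volume-to-area ratio and luminal signal. Dividing by I₀ corrects for differing brightness.
4. Judge the batch by ordinary size order, since no cellular shortcut exists.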